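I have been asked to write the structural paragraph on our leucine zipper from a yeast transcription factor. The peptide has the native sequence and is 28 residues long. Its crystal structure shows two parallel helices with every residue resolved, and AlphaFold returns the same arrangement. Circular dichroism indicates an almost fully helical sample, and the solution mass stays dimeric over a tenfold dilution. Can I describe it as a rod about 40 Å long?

When would this much agreement mislead me? It can happen when a chain is long enough to double back into two helices, because a pair of those hairpins has the same mass as an extended dimer. I would then need X-ray scattering to establish length and thickness.

My peptide has only four heptads, however. After allowing for a turn, each arm would have fewer than two, too little for a credible coiled-coil bundle. The ordinary reading holds. At 1.5 Å per residue I get 42 Å, so I will write it up as a conventional two-stranded zipper.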